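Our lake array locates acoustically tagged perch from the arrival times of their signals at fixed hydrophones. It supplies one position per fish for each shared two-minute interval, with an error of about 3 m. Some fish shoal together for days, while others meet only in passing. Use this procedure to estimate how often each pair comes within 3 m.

1. Calculate each pair's daily encounter rate from the recorded positions. You need this baseline because filling gaps can remove encounters as well as add them.
2. Fit a continuous-time movement model to each fish and predict every ten seconds, to catch passing meetings.
3. Measure how far predictions lie from recorded positions. Shifts approaching 3 m matter, because nothing in separate fits holds shoal-mates together.
4. Count a two-minute interval once if any prediction puts the pair within range. This makes the rates comparable, but a sustained shift can still empty an entire interval.
5. Set the two rates side by side for every pair, keeping shoal-mates apart from other pairs in the summary. This is the essential check, since losses within shoals can outweigh gains even as the network acquires links.
6. Where a rate falls, examine modelled distances during the recorded encounters and publish both rates, because neither is ground truth.
7. Vary the threshold and model to see which conclusions hold. Modelling shoal-mates jointly might help, but that remedy is untested here, so try it first on simulated shoals with known encounters.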